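Plants can grow stunted and shallow-rooted in bare PVC columns, so a plastic liner that looks like a mere convenience for removing roots can matter to growth itself. This happens to soybean in sand and calcined clay wick-watered from below. Without polyethylene sleeves the plants grow poorly, while with them they stay healthy and set seed. The cause is unknown. Be alert whenever you grow plants in pipe and plan to skip the liner because you only need shoots, yield or water use. That saving risks stunting even your well-watered controls.

Line every rooting column with a polyethylene sleeve, even when you will not harvest roots. A workable arrangement is polyethylene tubing inside a pipe 10 cm wide and 50 cm tall. Insert it before filling, and leave the bottom open so that water can wick up. Plants reach maturity this way, although that does not establish that their growth is unrestricted.

The clay product matters too, and good wicking does not show that a mix will support plants. In this system, sand with Turface wicks well, yet plants develop brown, dead leaf spots and often die before maturity, for unknown reasons. Sand with Safe-T-Sorb supports healthy plants. A workable recipe is 60% granitic sand and 40% Safe-T-Sorb by volume. Grow plants to maturity in any substitute clay before relying on it.

These effects are established only for this one setup. Other species, cultivars, pipe stocks, media and watering methods may behave differently, but that is no reason to assume bare pipe is safe for them. Before omitting sleeves, grow about five lined and five unlined columns of your own pipe, mix and crop in randomized positions, with the same fertilizer and ample water. Compare shoot mass, rooting depth and leaf health at maturity.

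Unless both groups clearly thrive equally, keep a sleeve in every column.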